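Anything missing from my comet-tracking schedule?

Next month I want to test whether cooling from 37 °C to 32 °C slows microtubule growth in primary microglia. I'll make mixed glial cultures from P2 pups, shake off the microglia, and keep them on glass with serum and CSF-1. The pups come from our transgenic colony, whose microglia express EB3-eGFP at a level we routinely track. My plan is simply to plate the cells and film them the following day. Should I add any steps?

Best answer: No, your schedule is fine.

The place where people lose time with these cultures is reporter delivery. They assume that ordinary AAV will fail or be slow, and commit to mRNA or most of a week with a microglia-evolved capsid. In fact, single-stranded AAV-DJ gives neonatal mouse microglia in serum and CSF-1 trackable comets two days after infection. Experience differs from lab to lab, so people taking that route check comets and cell condition on their first attempt.

Your cells inherit their reporter, though, and already make enough of it to track. There is nothing to deliver, so it makes no difference which capsids enter them or how quickly a vector turns on. You have no expression period to wait out and no viral exposure to control for.

Plate the cells as you intended and let them spread overnight. The next day, record EB3-eGFP movies at 37 °C and 32 °C with your normal settings, and compare the growth speeds.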